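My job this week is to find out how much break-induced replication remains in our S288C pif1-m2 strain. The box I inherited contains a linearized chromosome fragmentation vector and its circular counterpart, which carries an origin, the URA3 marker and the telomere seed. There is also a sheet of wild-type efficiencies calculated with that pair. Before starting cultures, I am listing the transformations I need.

That circle worries me, because seed-bearing plasmids can give no pif1-m2 colonies even without needing repair. My ratio would be undefined or inflated. I will instead use a URA3 CEN/ARS plasmid lacking telomeric sequence, giving portions of each competent preparation 100 ng of it or of linear vector. I will divide linear colonies by control colonies, correcting both for fraction plated. Wild type must be remeasured this way, since changing controls shifts the ratios. The evidence comes from only one vector, so I will pilot both circles before running three independent experiments.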